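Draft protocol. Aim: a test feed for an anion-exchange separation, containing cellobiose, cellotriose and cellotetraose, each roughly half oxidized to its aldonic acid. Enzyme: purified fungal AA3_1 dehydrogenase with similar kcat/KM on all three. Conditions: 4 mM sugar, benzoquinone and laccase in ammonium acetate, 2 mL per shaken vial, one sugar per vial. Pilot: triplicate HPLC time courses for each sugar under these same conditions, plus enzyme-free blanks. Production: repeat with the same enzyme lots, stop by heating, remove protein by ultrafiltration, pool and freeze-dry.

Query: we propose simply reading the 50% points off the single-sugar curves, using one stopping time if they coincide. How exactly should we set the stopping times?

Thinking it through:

I first need to know whether the pilot curves describe the production reactions. In a mixture, the sugars would compete for enzyme, but here each reacts alone and pooling follows inactivation. Similar kcat/KM values don't guarantee equal rates at 4 mM, where saturation or substrate inhibition could differ. The individual time courses measure those differences directly.

Could apparent half conversion be something else? Hydrolysis would also consume the longer sugars, but that seems unlikely with purified dehydrogenase, and contamination from either enzyme would show up as shorter sugars on HPLC. The blanks cover nonenzymatic loss. Oxidation could also be undercounted because the initial product is a lactone, which takes time to open. Reading the remaining parent sugar avoids that lag, and heating in buffer should help convert lactone to acid.

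Oxygen supply to laccase, quinone side reactions and acidification might all bend the curves. With the same volume, shaking, buffer and enzyme lots, they should bend them similarly in production. That leaves the small amount of turnover during heating, which I'd build into the calibration by stopping whole 2 mL pilot vials exactly as the production vials will be stopped.

For each replicate, I'd calculate conversion as one minus the remaining sugar divided by its matched blank, then interpolate between the two time points bracketing 50%, or about 2 mM remaining. The mean of the three estimates gives that sugar's stopping time. To decide whether the times coincide, I'd average them across sugars and read each curve at that common time. If all three fall between about 45% and 55%, one time is adequate for a roughly half-oxidized feed. Otherwise, each sugar gets its own.

I'm quite confident that these times will transfer. Go ahead and read the 50% points from the single-sugar curves as proposed.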